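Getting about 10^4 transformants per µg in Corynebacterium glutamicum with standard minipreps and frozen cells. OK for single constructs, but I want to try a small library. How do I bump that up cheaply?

The two cheapest big gains are a 46°C heat shock straight after the pulse and unmethylated plasmid DNA. Both help get around restriction of E. coli DNA, and if you aren't using either, 10^6 per µg is a reasonable target in ATCC 13032.

Here is what I'd change, in order:

- Pulse 80 to 100 µL of cells in a cold 2 mm cuvette at 2.5 kV, 25 µF and 200 Ω. Immediately transfer to 1 mL of BHIS (BHI with 0.5 M sorbitol) prewarmed to 46°C and hold for 6 minutes. Recover for 1 to 2 hours at 30°C and plate on selective BHIS, using 15 to 25 µg/mL kanamycin if that's your marker.
- Build the library in your usual cloning strain, then pass the pooled plasmid through a dam dcm strain such as JM110. These transform poorly, so check that this step doesn't become your bottleneck.
- Weaken the cell wall by growing with about 2.5% glycine and 0.1% Tween 80. Harvest at OD600 0.8 to 1, wash three or four times in ice-cold 10% glycerol, concentrate about 200-fold and use the same day. Reduce the glycine if growth stalls.
- Elute DNA in water and use 100 to 500 ng per pulse. Several pooled pulses usually beat one overloaded cuvette, and fewer cells pick up multiple variants.

Before committing the library, test 100 ng of one plasmid from each E. coli host, with and without heat shock, and plate dilutions. If you're still short, try growing the competent cells at 18°C, which is slow but can help considerably. For repeated libraries, a restriction-deficient strain such as RES167 is worth requesting if the background suits you.

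Aim for ten times as many colonies as variants. For 1,000 variants, even your current efficiency gets you there with about 1 µg spread over a few pulses. Scrape the colonies and freeze the pool directly, since liquid outgrowth favours the fastest growers.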